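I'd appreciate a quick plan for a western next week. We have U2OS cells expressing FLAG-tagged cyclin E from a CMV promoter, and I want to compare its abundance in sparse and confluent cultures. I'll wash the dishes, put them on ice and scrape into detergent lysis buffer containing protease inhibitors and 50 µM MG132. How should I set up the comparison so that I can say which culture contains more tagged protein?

You can use an ordinary quantitative western. MG132 complicates interpretation when living cells are incubated in it and their production of the protein changes. That happens in chicken LMH cells, where a day at 50 µM brings down both the mRNA and the protein from a CMV serum amyloid A construct. Your drug arrives with the detergent, as the cells are being broken open on ice. It protects protein already present and gets no opportunity to change expression in the culture, so it creates no need for an mRNA control.

Prepare at least three independent cultures at each density. Use one batch of buffer, keep extraction times alike and hold the lysates cold. Assay total protein, load equal amounts and run both groups on the same gel. Probe for FLAG, choose an exposure within the linear range and normalise each lane to a total-protein stain.

Keep the MG132 in your buffer, and report the normalised band intensities as the relative abundance of tagged cyclin E at the two densities.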